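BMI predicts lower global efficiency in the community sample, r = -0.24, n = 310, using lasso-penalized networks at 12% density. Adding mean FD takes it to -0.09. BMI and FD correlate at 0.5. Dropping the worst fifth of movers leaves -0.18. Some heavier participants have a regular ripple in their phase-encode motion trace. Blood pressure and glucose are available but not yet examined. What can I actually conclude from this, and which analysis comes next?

You can conclude that the association is sensitive to measured motion, but neither an independent BMI effect nor pure artifact is established. The adjusted -0.09 has a 95% interval of roughly -0.20 to 0.02, and the -0.18 still contains motion confounding.

The ripple is probably respiratory pseudomotion, caused by chest movement shifting the magnetic field. It inflates FD in heavier people, so adjusting for FD may overcorrect.

Next, look for a peak around 0.2 to 0.4 Hz in those traces. Notch filter the motion parameters there, or low-pass near 0.1 Hz if a long TR aliases it. Recompute FD, redo denoising and censoring, and refit with age, sex and filtered FD.

Graphical lasso can remain motion sensitive at about 5 to 25% density, so also compare denser graphs and try regressing out the global signal before fitting (adding it as a node is unlikely to help). Check whether the efficiency-FD correlation falls.

If the association recovers with filtered FD, overcorrection is likely. If it stays near -0.09, report it as inconclusive. Add blood pressure and glucose afterward, as possible mediators.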